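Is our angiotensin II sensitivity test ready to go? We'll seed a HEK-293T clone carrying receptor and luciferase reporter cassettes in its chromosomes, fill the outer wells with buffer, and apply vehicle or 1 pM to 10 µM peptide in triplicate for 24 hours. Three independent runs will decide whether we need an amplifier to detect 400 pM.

Edge evaporation is the common objection, and your buffer-filled border deals with it. Any verdict on amplification also makes me ask how the cells got their genes. After transient co-transfection, this sensor's EC50 can be overstated by two orders of magnitude or more, probably because neighbouring cells receive very different plasmid loads. Your cells descend from one founder and inherit both cassettes, so there is no fresh plasmid uptake to vary.

Run it as written. Confirm both plateaus, fit the EC50, and look for graded responses around 400 pM above the vehicle mean plus three standard deviations. Those curves are a sound basis for deciding whether this line needs amplifying.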